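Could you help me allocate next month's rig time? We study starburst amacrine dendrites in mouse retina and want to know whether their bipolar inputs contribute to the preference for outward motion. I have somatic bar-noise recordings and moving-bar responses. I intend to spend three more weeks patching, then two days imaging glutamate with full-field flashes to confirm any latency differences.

Give most of the month to imaging, and use bar noise. Flashes could show identical timing while differences in field size, orientation or surround supply almost as much selectivity as a kinetic gradient. Somatic maps blend those differences away.

Keep regions near single-terminal size and show 20 µm bars at several angles until split-half maps agree. Extract each terminal's kinetics, half-maximum width, long axis and surround, and regress them on distance outward, grouping by cell and animal. These mechanisms rest on simulations, so test whether your fitted inputs, added together, predict withheld sweeps.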